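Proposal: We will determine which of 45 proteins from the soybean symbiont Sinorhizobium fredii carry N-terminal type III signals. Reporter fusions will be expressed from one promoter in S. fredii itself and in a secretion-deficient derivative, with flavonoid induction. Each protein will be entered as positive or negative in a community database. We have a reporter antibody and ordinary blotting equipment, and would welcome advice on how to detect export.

Review: One would normally ask whether a surrogate host recognises the signals, but using the native organism removes that question. The demanding part is your promise to publish negatives. Evidence that an assay's hits are real says nothing about how much it leaves behind, and database users will read "not seen" as "not there".

Colony blotting would be the cheapest option. In Shigella, however, expressed fusions often lack halos despite being secreted in liquid. With the cause unidentified, I can only suspect the same of your organism, but it would lead you to list real substrates as negatives.

If you begin with colonies, follow every halo-negative fusion into induced liquid culture, which should show whether your plates miss signals too. Immunoblot cells and concentrated medium from both strains. The 25-fold concentration used for Shigella is a starting point that may need adjusting. For each construct, verify that a cytosolic protein stays in the cells and that the secreting strain exports a native substrate.

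Assess export as a portion of the total fusion, correcting for the volumes loaded and comparing with known secreted and non-secreted fusions. Do not credit a trace from a very abundant protein. Enter a negative only when an expressed fusion also fails this test with its controls intact.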